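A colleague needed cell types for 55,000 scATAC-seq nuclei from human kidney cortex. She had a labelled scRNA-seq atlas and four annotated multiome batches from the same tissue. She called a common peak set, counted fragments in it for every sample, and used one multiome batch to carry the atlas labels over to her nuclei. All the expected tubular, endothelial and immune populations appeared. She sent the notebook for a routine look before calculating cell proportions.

Using the multiome as a bridge is sound. The change I would try before any tuning is to replace peaks with gene activity scores. Peaks are attractive because they preserve distal enhancers, and a bridge does not require matching features. Yet most go unobserved in a given nucleus. Combining counts by gene can reduce mislabelling, apparently because the steadier signal is worth more than the lost detail. Finding all the expected populations does not show that individual nuclei were assigned correctly.

Please rerun as follows.

1. For multiome and query alike, count fragments in each gene body and the 2 kb upstream. Use the same coordinates and normalization to obtain Z_bridge and Z_query.
2. Build Y with a column for each of the K atlas types, entering +1 for membership and −1 otherwise.
3. Fit Y ≈ X_ref B by partial least squares (PLS), where X_ref is normalized atlas RNA. Begin with K components and adjust by cross-validation.
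4. Multiply the normalized multiome RNA by B and rescale the columns to a comparable range, giving S. Do not convert S to hard labels.
5. Fit S ≈ Z_bridge C with a second PLS model.
6. Rescale Z_query C and assign each nucleus its largest-scoring type. If you later cluster the scores, setting negatives to zero usually helps.

Then test the choice, since the advantage has little support beyond broad types in healthy marrow, and sparsity is only its likely explanation. Translate atlas and multiome annotations into common categories. Let each of the four batches be the bridge, predicting the remaining three from accessibility alone. For both inputs, calculate each type's misclassification rate and average the rates, so abundant proximal tubule cells cannot dominate. Choose the input and normalization with the lower average.

Keep the peak matrix too. It might better separate states that differ mainly at enhancers, and you will need it to examine particular regulatory elements.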